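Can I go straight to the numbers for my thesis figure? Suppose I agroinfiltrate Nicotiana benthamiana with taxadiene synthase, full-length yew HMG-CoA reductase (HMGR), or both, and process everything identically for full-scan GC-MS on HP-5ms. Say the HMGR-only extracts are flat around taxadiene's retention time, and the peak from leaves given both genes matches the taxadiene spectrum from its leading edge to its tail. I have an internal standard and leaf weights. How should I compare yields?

Go ahead and integrate the peak normally. HMGR can mislead in these leaves by raising a host compound that nearly coelutes with taxadiene and shares several of its ions, so that a merged peak overstates yield. Your flat HMGR-only traces, together with a taxadiene spectrum across the whole peak, show that this isn't affecting your samples. You need no additional runs.

Divide each taxadiene area by its internal standard area and leaf weight. Then plot the individual plants and report the difference between synthase alone and synthase plus HMGR, with a confidence interval.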